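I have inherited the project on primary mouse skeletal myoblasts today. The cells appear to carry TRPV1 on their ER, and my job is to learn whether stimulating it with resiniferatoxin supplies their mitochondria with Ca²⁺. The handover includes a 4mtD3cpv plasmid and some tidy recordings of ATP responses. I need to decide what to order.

I am probably looking for a trickle, much of which SERCA will pump back. Those ATP recordings only establish that 4mtD3cpv sees a surge. I will order mito-R-GECO1, because sensitivity near resting Ca²⁺ matters more here than having a ratio. I also need enough resiniferatoxin to titrate to 10 µM. I will measure brightening over baseline against vehicle during the first minutes, since waiting half an hour could show me a decrease. None of this is assured in primary myoblasts, so I will check the dose against an ER sensor.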